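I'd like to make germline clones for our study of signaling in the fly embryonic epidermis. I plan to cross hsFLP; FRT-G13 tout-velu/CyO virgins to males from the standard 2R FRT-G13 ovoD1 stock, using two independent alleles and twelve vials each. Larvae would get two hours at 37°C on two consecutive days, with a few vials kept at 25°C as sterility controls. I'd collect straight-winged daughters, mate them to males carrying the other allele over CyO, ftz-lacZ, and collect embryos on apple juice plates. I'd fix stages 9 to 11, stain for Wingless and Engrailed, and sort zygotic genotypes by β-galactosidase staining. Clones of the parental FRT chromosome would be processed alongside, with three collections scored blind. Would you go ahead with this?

Your cross should give the females you need. Tout-velu lies on 2R distal to FRT-G13, every daughter inherits hsFLP from her mother, and the straight-winged ones carry the mutant chromosome over ovoD1. They make up about an eighth of the zygotes, or a sixth of the adults once CyO homozygotes die. At sixty to a hundred adults per vial, twelve vials should give roughly 120 to 200 per allele before subtracting controls and heat-shock losses. Even if only half survive and lay, that is enough for a small collection cage.

Embryo supply is unlikely to limit you either. Stages 9 to 11 span about three and a half hours at 25°C, and fifty females laying a modest ten eggs a day would put around seventy embryos in that window. Half will lack both maternal and zygotic function, so three collections could give about a hundred per allele. Those yields are guesses, but a strong loss of Wingless or Engrailed stripes would be evident in far fewer.

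The main risks to interpretation are already covered. Eggs escaping the ovoD1 block could carry maternal product, but the unshocked females would expose that. A second mutation on the arm would become homozygous in the germline, but two independent alleles and the parental FRT clones make it an unlikely explanation for a shared phenotype. Paternal rescue could blur the result if genotypes were pooled, but β-galactosidase from ftz-lacZ persists through these stages and identifies the balancer embryos. Unfertilized eggs also lack the marker, yet they will not pass for embryos with an extended germ band. Early stage 9 mutants may look fairly normal because pair-rule genes initiate the stripes, and your window runs late enough to catch the failure to maintain them.

Yes, I would go ahead exactly as you have described.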